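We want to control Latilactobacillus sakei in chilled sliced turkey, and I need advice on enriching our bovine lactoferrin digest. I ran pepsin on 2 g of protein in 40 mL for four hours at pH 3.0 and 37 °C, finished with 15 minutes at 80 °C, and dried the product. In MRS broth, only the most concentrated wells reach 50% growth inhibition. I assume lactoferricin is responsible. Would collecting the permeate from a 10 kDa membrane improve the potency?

Change how you stop the enzyme before you try membranes. Your 80 °C step can raise the minimum inhibitory concentration (MIC) around twentyfold. Lactoferricin survives heating, but your mixture may contain little of it and depend on larger fragments or cooperating peptides. The permeate could even be inactive.

Repeat the digestion with 60 mg of pepsin. At four hours, take 20 mL and slowly stir in 1 M NaOH until the pH settles at 8.0. Give the remainder your usual heating, then equalise pH and salt. Freeze-dry each portion whole.

Read both MICs at 50% inhibition or more, in units of starting protein, beside intact lactoferrin and an enzyme blank with equal salt. Run SDS-PAGE too, since leftover lactoferrin also inhibits growth.

The twentyfold estimate has little evidence behind it, so repeat this with independent digests. If heating consistently raises the MIC at least fourfold, keep the alkaline stop. Then confirm that the whole hydrolysate works on the turkey, including any cooking that follows its addition.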